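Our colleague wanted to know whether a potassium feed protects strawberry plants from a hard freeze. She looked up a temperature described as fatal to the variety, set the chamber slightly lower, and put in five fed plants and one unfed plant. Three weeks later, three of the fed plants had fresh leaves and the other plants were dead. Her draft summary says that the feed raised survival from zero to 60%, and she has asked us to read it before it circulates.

A temperature described as fatal may have been tried on just one plant, and a somewhat colder run can still leave many untreated plants alive. The zero in her summary is therefore an assumption. If the feed did nothing, the unfed plant was as likely to be among the three dead as among the three living, so the one-sided Fisher's exact p-value is 0.5. She should give the counts and state that they cannot show whether the feed helps.

We advised her to look up how many comparable untreated plants the source tested. If all n died, survival up to 1 − 0.05^(1/n) remains plausible at 95% confidence. Bringing that down to 10% takes about thirty plants.

Above all, her repeat should allow for unfed survivors. Six randomly assigned plants per group is the bare minimum, and telling 90% survival from 50% with 80% power calls for about 26 per group. She should also decide beforehand how to score crown injury in both groups, because new leaves do not rule out internal damage.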